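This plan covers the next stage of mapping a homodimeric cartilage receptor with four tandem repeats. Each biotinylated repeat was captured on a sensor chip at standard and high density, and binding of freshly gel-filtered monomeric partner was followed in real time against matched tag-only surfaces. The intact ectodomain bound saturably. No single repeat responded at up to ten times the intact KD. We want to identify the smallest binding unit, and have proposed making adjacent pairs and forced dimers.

Concluding that none of the repeats contacts the partner would overread these results, because some tandem repeats bind only as a pair. Larger constructs are the appropriate next step.

Such engineering is premature when the negatives come solely from a plate assay with pentamerised preys, which can miss a domain of a homodimer that binds well on a chip. Our repeats were all measured directly on a chip, without washes and at two densities. That concern does not apply, and we will proceed as proposed.

We will first check each repeat's folding and oligomeric state, remaking any defective protein. We will then express repeats 1–2, 2–3 and 3–4, together with forced dimers of the single repeats. Each will be captured at the same molar density as the intact ectodomain, and reference-subtracted plateaus will be fitted to R = Rmax × C / (KD + C), where C is partner concentration. We will report the smallest construct that binds specifically and saturably, with near-intact affinity, in independent preparations.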